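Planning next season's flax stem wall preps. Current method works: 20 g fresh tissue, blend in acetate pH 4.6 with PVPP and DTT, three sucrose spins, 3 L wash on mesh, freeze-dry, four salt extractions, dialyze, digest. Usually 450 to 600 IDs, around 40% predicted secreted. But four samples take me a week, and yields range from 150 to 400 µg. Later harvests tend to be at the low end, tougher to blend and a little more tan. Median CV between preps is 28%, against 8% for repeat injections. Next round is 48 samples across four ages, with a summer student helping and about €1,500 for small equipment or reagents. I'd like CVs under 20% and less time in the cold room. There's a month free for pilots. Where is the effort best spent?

Put the effort into grinding first. Tougher tissue giving lower yields suggests incomplete breakage, which would also bias your age comparison. The tan color makes oxidation the second target, and your 8% injection CV says the instrument is fine.

In week one, compare blending with liquid nitrogen milling on pooled young and old stems. Borrow a ball mill if possible and spend the money on jars, filtration supplies and cleanup reagents. Check breakage under a microscope, and try adding 10 mM ascorbate for the oldest material. Separately, try 10 mM TCEP alongside your DTT, since TCEP stays active in acid, where DTT is weak. Add it before grinding and readjust to pH 4.6. A light tan may be harmless, so adopt either additive, for all ages, only if yield or CVs improve.

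In week two, scale down to about 5 g in capped tubes, eight at a time. That should yield roughly 40 to 100 µg, ample for LC-MS. Try five fixed-volume washes instead of the 3 L rinse, and skip freeze-drying. If the secreted share falls, restore a proportionally smaller mesh wash.

In week three, compare two salt extractions with four, and replace dialysis with 10 kDa spin filters followed by SP3 digestion. Keep the extra extractions if you lose wall families without them.

In week four, have the student run six preps from one powder. Aim for CVs under 20% with your usual IDs and about 40% secreted. If you miss, digest one eluate in replicate to see whether the scatter arises before or after elution.

Run the 48 as six batches, each with two samples per age plus a pooled reference powder.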